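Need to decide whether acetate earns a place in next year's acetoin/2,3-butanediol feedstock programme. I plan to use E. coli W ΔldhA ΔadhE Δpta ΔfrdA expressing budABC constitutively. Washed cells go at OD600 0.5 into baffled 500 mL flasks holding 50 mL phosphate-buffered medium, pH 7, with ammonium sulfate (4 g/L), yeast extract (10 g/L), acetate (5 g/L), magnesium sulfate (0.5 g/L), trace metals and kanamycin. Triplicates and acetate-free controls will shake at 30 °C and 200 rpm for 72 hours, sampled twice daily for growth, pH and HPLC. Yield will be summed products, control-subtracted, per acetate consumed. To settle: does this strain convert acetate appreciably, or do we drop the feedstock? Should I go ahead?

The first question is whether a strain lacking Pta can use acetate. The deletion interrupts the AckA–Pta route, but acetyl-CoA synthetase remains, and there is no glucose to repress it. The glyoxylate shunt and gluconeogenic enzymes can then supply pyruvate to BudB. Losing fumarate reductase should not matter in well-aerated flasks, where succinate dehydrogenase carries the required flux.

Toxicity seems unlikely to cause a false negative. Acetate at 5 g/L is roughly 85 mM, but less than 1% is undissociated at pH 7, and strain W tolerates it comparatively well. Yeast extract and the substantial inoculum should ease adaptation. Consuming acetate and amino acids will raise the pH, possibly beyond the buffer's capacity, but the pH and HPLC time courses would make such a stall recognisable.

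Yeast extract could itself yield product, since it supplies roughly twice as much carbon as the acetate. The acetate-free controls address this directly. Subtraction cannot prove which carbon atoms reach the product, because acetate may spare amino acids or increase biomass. Nor can it recover conversion that the medium never encourages. Since a negative result will end work on this feedstock, the question is whether a capable strain could look incapable here. At about four acetates per product molecule, the ceiling is roughly 1.8 g/L, and energy needs will take much of that. Amino acids offer a shorter route to pyruvate, so the result could be a tiny difference between two large backgrounds.

That is as far as deduction goes. It has been found experimentally that abundant yeast extract can support growth while acetate contributes almost no extra product. Omitting supplements altogether can stall growth at this acetate concentration, but one starting dose of aspartate with vitamins allows measurable net conversion. The mechanism is unknown, and the evidence is limited to derivatives of strain W.

The medium should change first. Replace the extract with about 0.9 g/L aspartate and a B-vitamin mixture, keeping the buffer, 5 g/L acetate and acetate-free controls. Decide from the summed net product in that medium, where a few tenths of a gram per litre is a realistic positive result in flasks.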